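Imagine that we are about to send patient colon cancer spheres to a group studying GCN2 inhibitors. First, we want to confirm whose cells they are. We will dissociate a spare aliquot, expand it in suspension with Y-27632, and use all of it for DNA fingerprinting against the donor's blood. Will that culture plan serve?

Most people would use the routine medium and extract the DNA, and here they would be right. The trouble comes when you measure killing, because Y-27632 abolishes the core death that the GCN2 inhibitor TAP20 causes in such spheres. Labs see differing results, so anyone testing that response should check spheres grown with and without it against healthy vehicle controls.

But our entire aliquot becomes DNA for an identity match, and we score no drug response. Keep the Y-27632, expand the cells and run the fingerprint.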